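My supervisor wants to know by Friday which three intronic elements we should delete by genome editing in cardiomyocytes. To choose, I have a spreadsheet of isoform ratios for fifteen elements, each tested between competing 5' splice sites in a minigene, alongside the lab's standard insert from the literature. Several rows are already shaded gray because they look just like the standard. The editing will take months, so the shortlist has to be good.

I cannot discard the gray rows yet. A standard chosen for lacking exonic motifs may contain an intronic element that suppresses the intron-proximal site, making those candidates equally active. For now, they are unresolved.

I will screen the standard and its junctions against conserved intronic motifs too. Since screening misses some active inserts, I will also run six to nine unrelated, screened, length-matched controls in triplicate, setting aside only those with both a motif and its predicted shift. The shortlist stays provisional until I can compare candidates with the remaining controls' average distal / (distal + proximal).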